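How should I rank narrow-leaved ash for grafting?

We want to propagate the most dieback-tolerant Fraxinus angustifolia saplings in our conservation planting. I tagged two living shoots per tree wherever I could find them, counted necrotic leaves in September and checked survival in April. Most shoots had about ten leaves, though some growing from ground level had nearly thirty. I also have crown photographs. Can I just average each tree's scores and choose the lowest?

Best answer: That could put some of your worst trees on the grafting list. In common ash, very vigorous collar sprouts can have little leaf necrosis and survive winter well even when the crown above is mostly dead. Your leafy ground-level shoots may be behaving similarly.

Label every shoot by origin and flag those with more than 20 leaves. Plot necrosis and death against leaf count and origin within each block and year, adjusting the cutoff if needed. Rank trees using ordinary branch shoots alongside crown dieback from your photographs, and list the flagged shoots separately. Where a tree has only sprout records, leave its shoot score blank and tag ordinary branches next season if any remain. Finally, rank again with everything included. Distrust any tree that jumps upward.

The evidence for this sprout effect is limited and observational, and it may not carry over to your species, so those plots matter. A sprout that survives one winter does not demonstrate lasting resistance in its parent tree.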